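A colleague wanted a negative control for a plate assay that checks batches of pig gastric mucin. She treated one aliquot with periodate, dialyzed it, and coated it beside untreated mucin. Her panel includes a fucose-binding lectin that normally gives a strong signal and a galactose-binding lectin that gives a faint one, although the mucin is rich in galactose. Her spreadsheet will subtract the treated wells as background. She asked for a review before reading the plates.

Most people would begin with this subtraction, but it assumes that oxidation eliminates every ligand. Periodate needs neighboring free hydroxyl groups. Terminal fucose has them, whereas galactose or GalNAc substituted at position 3 does not. Damage to the outer sugars may therefore expose intact inner ones. Her fucose signal should decline, but the faint galactose signal could grow, giving a negative value for "specific binding."

She should treat the oxidized mucin as another test sample and interpret each lectin on its own. Exposure is only a plausible mechanism, and a gain is not assured for mucin, so she needs a periodate dose series beside untreated and mock-treated aliquots. Additional labeled lectins on the coated material will show what survives. PNGase F cannot provide the missing blank, since mucin glycans are mostly O-linked.

Any increase deserves testing. She should reduce leftover aldehydes, compete with free sugar in the oxidized wells, and try the same lectin on an oxidized glycoprotein it normally ignores. An increase that is selective and inhibited by sugar supports real glycan recognition. Her report should call the mucin partially modified.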